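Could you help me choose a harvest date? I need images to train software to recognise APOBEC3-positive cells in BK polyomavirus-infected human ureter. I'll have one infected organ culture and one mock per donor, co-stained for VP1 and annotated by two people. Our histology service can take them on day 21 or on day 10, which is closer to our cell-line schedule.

What catches my eye is a timetable inherited from a quicker system. Slower material, tested by that clock, gets labelled unresponsive before it has had its turn. Worms lacking two brakes on sensory signalling, for instance, take longer off food to regain quinine avoidance than worms lacking one, so a shared test time makes them look insensitive.

Your quiescent tissue is the slower party. Day 10 would probably give your annotators little but background, leaving the software with almost no true examples.

Book day 21. APOBEC3 staining in this epithelium belongs to the late, destructive phase of infection. Even at day 14, it can be virtually missing while large T antigen and VP1 are widespread. Ask for several levels per block, and find VP1-positive cells being expelled from the surface. Frame the images to include the virus-negative cells around them, because those will supply most of your positives.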